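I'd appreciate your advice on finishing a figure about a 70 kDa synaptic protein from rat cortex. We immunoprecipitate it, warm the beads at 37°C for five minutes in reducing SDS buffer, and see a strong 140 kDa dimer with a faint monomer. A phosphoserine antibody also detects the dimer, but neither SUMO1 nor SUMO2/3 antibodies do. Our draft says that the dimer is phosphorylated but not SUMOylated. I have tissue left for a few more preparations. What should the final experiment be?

That draft could label a SUMOylated dimer as unmodified. A dimer that survives SDS can keep some epitopes covered even after transfer, and an accessible phosphoserine says nothing about access to SUMO. The decisive experiment is to convert the dimer to monomers and probe those.

1. Repeat the immunoprecipitation with NEM present to protect SUMO, and split the washed beads into five equal portions.
2. Prepare one at 37°C as before. This is your intact reference.
3. Give the other four an extended incubation in 2× SDS loading buffer containing 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Try 5, 15, 30 and 60 minutes at 95°C. These are unvalidated starting points, so lower the temperature and extend the time if you see fragments or aggregates.
4. Blot for your protein and choose the mildest condition giving almost complete conversion. Spend your effort here. The 70 kDa band must gain as the dimer fades, because fading alone could mean lost protein.
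5. Run that condition next to the reference and a SUMO-positive control. Probe for your protein and with both SUMO antibodies. Expect a singly modified subunit at about 85–90 kDa, with another 15–20 kDa per extra SUMO.
6. Check that any SUMO band coincides with a band of your protein and grows on dissociation. If the reference already contains much modified monomer, isolate the dimer first and then dissociate it.
7. Confirm specificity by treating a parallel pull-down with SUMO protease, after washing out NEM and before adding SDS.

The evidence for masking is narrow and qualitative, so your paired lanes will have to show whether it applies here. An emerging band supports SUMO on the dimer, without telling you what fraction of subunits carries it. If conversion succeeds, the control works and nothing emerges, you can write that SUMO was not detected.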